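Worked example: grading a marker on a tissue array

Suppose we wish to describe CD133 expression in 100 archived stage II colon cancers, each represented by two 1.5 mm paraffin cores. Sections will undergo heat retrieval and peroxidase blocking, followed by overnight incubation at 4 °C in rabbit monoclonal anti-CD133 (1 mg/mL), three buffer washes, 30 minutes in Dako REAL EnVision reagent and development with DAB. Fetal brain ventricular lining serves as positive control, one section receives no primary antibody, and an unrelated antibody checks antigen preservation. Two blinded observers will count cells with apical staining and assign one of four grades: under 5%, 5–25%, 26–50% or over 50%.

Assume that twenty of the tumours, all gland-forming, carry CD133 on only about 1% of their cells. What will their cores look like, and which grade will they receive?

DAB marks wherever the primary antibody remains, because the EnVision polymer detects rabbit immunoglobulin regardless of what it has bound. Specificity therefore depends on using enough antibody to occupy CD133 while leaving weak, unrelated binding sites mostly empty. Typical working concentrations are roughly 0.1 to 10 µg/mL. At 1 mg/mL, a usual stock concentration, the antibody is at least a hundredfold too strong. Overnight it will bind widely, and three washes are unlikely to clear it.

The twenty tumours' cores will most likely be diffusely brown across epithelium, stroma and luminal material. Counting only apical staining will not rescue the result, since gland borders, mucus and debris will also stain, obscuring or mimicking the rare true positives.

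The controls could be falsely reassuring. The section without primary antibody will be clean, the fetal ventricular lining will stain, and the unrelated antibody says nothing about this one's specificity. Both observers will see the same artefact.

These tumours belong in the under 5% grade, but as stained they will probably be graded too high, possibly over 50%, or rejected as unscorable. Before using the array, check whether 1 mg/mL was meant to describe the stock, and titrate on spare colon sections alongside concentration-matched rabbit IgG. At a suitable dilution, the cores should show only occasional cells with a crisp apical rim and receive the lowest grade.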